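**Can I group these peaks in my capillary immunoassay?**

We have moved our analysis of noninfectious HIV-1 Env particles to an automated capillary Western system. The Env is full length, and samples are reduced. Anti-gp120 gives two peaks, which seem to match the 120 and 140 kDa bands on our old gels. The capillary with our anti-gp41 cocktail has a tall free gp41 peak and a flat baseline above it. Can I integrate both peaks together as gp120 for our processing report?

Keep them separate, because the larger species is probably uncleaved gp160. Precursor can run near 140 kDa on gels, and a cocktail can miss it while giving excellent free gp41 signal. Grouping would credit that entire peak to cleaved Env.

What you most need is another capillary probed for the membrane-proximal external region. Use 2F5 if your Env has its epitope. The blot concentration is 2 µg/ml, but titrate it for your instrument. Add Env-free particles and a matched load of authentic gp160. A small specific peak aligned only with the larger species supports precursor. Flat traces mean nothing unless that gp160 registers.

Capillary sizing of glycoproteins can differ from gel sizing, so do the supporting work on ordinary blots. After complete PNGase F treatment, anti-gp120 bands near 60 and 90 kDa indicate a mixture. GNA lectin should favor the undigested upper band.

Once the peaks are assigned, approximate cleavage as the lower-mass peak's area over both areas, using baseline-corrected, unsaturated anti-gp120 traces. The evidence here is sparse and comes from conventional blots, so let your controls validate it.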